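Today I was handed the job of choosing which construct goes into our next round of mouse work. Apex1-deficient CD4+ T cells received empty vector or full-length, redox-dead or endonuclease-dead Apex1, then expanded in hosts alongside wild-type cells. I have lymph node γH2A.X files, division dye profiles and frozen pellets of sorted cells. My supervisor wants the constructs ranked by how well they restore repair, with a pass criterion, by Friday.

The usual ranking would reward the lowest γH2A.X, but that could hand first place to the empty vector. Healthy expanding T cells are bright from replication and repair signaling. Cells without Apex1 tend to be dim even while filling with abasic sites and dying, probably because they cut less DNA and cycle less. I should expect successful rescue to raise the signal.

I'll first divide each population's intensity by that of its wild-type partners in the same host. Empty vector should sit below one, and rescue should move toward one. Other groups have had mixed results, so I need to check that empty-vector direction before relying on it. I'll also compare matching dye peaks to see how much reflects division history.

The ranking itself needs lesion counts, so I'll run an aldehyde-reactive probe assay on the pellets. A construct passes if both abasic sites and proliferation return toward wild-type levels. I expect full-length and redox-dead Apex1 to pass and endonuclease-dead Apex1 to fail. I'll request day-five cleaved caspase-3 staining next time to confirm that apoptosis falls too.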